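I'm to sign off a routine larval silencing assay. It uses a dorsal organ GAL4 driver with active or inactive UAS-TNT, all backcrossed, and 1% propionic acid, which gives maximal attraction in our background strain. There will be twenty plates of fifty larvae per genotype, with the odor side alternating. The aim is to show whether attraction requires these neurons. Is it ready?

A stray light or temperature gradient would be the usual objection, but alternating sides covers it. What I can't find is an animal carrying the functional tool without its trigger. Without one, any burden from simply carrying the tool gets counted as targeted action.

The active TNT strain can apparently lower attraction unaided, even backcrossed and at this dose. Perhaps it leaks, or perhaps its insertion matters. Either way, I could call these neurons necessary when they aren't, and inactive TNT wouldn't tell me.

So it isn't ready. I'll add both TNT lines crossed to the background strain, and pilot the three controls at several doses, including 1% and 5%. I'll lock in the lowest where all are solidly and comparably attracted, then run the four genotypes together. Silenced larvae must fall below both active TNT alone and driver with inactive TNT before I write "required".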